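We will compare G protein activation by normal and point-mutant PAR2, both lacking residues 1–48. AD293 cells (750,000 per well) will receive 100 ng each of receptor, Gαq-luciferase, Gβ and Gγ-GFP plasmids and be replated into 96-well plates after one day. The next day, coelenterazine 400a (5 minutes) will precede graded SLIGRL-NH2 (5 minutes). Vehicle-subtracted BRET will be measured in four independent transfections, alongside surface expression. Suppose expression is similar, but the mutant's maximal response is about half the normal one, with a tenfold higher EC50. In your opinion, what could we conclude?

I picture what these cells go through. They spend a day making receptor and sensor, then are detached and replated. If trypsin is used, it would normally activate PAR2, but deleting residues 1–48 removes both the activating cleavage site and the tethered ligand. The transfected receptors should therefore pass through unstimulated, and the cells have another day to recover. SLIGRL-NH2 then supplies the missing ligand directly.

During five minutes in coelenterazine, the cells simply start to glow. Once peptide arrives, Gq heterotrimers begin separating within seconds and BRET falls. By five minutes some desensitisation will have begun, so I wonder whether the mutant merely switches off faster. That could contribute to the lower maximum, but this sensor generally holds its response for minutes under continuous agonist, and both receptors are read at the same time. I doubt timing would create both a halved maximum and a tenfold shift.

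The cells' own PAR2 will also see the peptide. To account for the mutant curve, it would have to drive half as much of the overexpressed sensor as the transfected normal receptor does. Native receptors can give strong calcium signals through amplification, but heterotrimer dissociation is much less amplified, so I expect a small contribution. It is also common to both conditions and cannot create their difference. An empty-vector well series would establish how much of the residual response belongs to the mutant.

With similar surface expression, I would conclude that the mutation impairs SLIGRL-NH2-driven Gq activation, lowering potency about tenfold and the maximal response by half. Provided both curves plateau, the lower maximum points to reduced efficacy, through receptor activation or coupling. Binding may also be weaker, but EC50 alone cannot establish that, and the result does not tell me how full-length PAR2 responds to proteases.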